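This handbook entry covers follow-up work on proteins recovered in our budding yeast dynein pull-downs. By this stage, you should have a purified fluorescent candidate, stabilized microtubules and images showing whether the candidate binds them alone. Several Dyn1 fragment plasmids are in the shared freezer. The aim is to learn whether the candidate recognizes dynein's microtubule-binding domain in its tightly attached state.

Use Dyn1 3097–3220 grafted onto the coiled coil of seryl-tRNA synthetase (SRS).

1. Sequence any freezer stock, because four residues switch the stalk's helix register. A 3015–3309 fusion acts as weak 89:82, even if labeled 85:82, and can understate partner binding.
2. Flank the domain with 23 outgoing and 29 returning SRS helix residues. Omit linkers so the helices constrain it directly.
3. For stalk-binding candidates, choose 3019–3309 (85:82) with a K3077C/A3250C disulfide. Exclude reductants, since full strong binding needs that bond.
4. Express at 16 °C and purify at pH 8.0, which allows more concentrated stocks.
5. Verify affinity using excess polymerized tubulin T: fraction bound = Bmax × T/(Kd + T). The graft should give about 1 µM. Measure 3015–3309 alongside it, since its ninefold weaker affinity is only approximate.
6. Plot recruited candidate against bound fusion, because occupancies differ. Include candidate-only and kinesin–SRS controls to reveal microtubule and scaffold binding.
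7. Compare whole motor domain without nucleotide and with ATP plus vanadate, because affinity alone cannot establish conformation.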